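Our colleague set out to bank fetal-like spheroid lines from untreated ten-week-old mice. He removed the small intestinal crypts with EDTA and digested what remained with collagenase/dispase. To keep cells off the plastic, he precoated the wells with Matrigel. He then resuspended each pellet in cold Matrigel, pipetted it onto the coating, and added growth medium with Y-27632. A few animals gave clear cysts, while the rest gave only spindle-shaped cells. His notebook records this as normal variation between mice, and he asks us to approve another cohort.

The cells were already suspended in Matrigel when they reached the coating. They therefore never had a period in liquid in which to settle and attach to a gel surface, and the underlay amounts to direct embedding. With this adult digest, embedding leaves roughly two thirds of mice without spheroids, whereas attachment first should make most or all productive. His failures are probably avoidable. Y-27632 does not substitute for attachment.

Before requesting a cohort, he should repeat the work on a few animals with this procedure.

He should coat a 24-well plate with 150–200 µL Matrigel per well and set it at 37°C. The pellet gets two washes in basal medium (Advanced DMEM/F12 plus antimicrobials) with 2 mM EDTA and two in DPBS with 10% serum, each spun for five minutes at 300 × g at room temperature.

The essential change comes next. He must take up the pellet in liquid EGF/Noggin/R-spondin (ENR) medium, spread about 250 µL over each coating, and wait one hour at 37°C in 5% CO2. Only then should he gently draw off the medium and unattached debris and add 100–150 µL Matrigel on top.

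Once that sets, he adds 500 µL ENR containing 10 µM Y-27632. At 48 hours he changes to basal medium, renewed on alternate days, because spheroids left in ENR darken and shrink unless replated every two days. Cysts should appear at about six days. Once expanded and still clear, they can move to ordinary domes, with replating every four to six days.

Before banking, he should confirm growth without mesenchyme or added factors, since ordinary organoids also turn cystic beside mesenchyme.

Cell spreading may act as an injury signal, but this is unproven, and the yield advantage rests on one laboratory's experience. Dividing each pilot digest between the new format and domes will show whether it holds here.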